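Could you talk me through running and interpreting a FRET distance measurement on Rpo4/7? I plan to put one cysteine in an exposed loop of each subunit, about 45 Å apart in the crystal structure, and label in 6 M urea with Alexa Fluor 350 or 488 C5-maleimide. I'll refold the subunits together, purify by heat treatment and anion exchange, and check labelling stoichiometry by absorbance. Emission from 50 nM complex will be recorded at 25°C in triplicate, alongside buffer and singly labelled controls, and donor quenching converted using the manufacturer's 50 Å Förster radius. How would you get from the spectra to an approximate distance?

Each subunit first experiences urea, which exposes every cysteine to maleimide. Any native cysteine would therefore also be labelled and should be replaced; the absorbance check would reveal substantial extra labelling. Free maleimide should be quenched before the subunits meet.

During refolding, some chains will misfold or remain unpaired. An unpaired donor would mimic a longer distance, but heating precipitates misfolded material and anion exchange enriches the heterodimer. The complex then waits at 50 nM in the cuvette. Appreciable dissociation would require a dissociation constant near the nanomolar range or weaker, with release during that wait. This is unlikely for such an intimately associated, heat-stable pair at 25°C, so the measured molecule should be the folded complex.

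The distance therefore follows from ordinary donor quenching. Excite near 345 nm, subtract buffer and the acceptor-only contribution, and compare emission near 440 nm with donor-only complex at equal donor concentration. Calculate E = 1 − F(DA)/F(D), dividing by the fractional acceptor occupancy if labelling is incomplete. Enhanced emission near 520 nm corroborates transfer. Then R = 50 Å × (1/E − 1)^(1/6). A 45 Å separation gives E of about 0.65. Report an approximate dye-to-dye distance, which flexible linkers can shift by roughly 5 to 10 Å from the cysteine separation.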